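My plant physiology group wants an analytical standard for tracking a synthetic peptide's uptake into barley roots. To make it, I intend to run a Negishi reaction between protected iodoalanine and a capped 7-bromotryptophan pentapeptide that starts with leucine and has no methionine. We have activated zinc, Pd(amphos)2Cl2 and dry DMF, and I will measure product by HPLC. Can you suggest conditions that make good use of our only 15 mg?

Use anhydrous DMSO in place of the DMF. Peptides of this kind are poorly soluble in DMF and often yield little product there, but they dissolve and couple in DMSO. Expect close to half of the peptide material as product and around a quarter as debrominated peptide, so integrate those peaks separately.

Put 4.4 equivalents of zinc, 10 mol% catalyst and 4.0 equivalents of iodide under argon. Add DMSO and your argon-degassed peptide solution, seal, and run the batch in neat DMSO at 40 °C with vigorous stirring for 24–48 hours.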